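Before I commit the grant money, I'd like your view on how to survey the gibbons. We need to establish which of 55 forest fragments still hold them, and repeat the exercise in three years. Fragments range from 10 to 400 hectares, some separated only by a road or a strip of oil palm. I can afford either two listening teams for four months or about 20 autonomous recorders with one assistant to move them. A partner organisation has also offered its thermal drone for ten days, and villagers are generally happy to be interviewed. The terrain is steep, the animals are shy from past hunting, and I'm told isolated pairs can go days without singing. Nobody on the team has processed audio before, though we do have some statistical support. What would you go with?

I'd use the recorders, guided by village interviews, because long deployments catch pairs that rarely sing.

- Record from before dawn until late morning for 10 to 14 days, with one unit in small fragments and three or four in large ones. That's about five rotations over four months.
- Pilot at occupied fragments to check range and singing frequency, and budget for help training a BirdNET classifier and verifying detections.
- Songs carry between neighbouring fragments, so grade each as certainly inside or ambiguous, and confirm ambiguous ones with compass bearings from two listening posts.
- Fly the drone at dawn or night over small, silent fragments where villagers report gibbons.

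Fit an occupancy model, giving songs and village reports their own true and false detection rates. Triangulated songs and clear sightings help separate those rates, but keep covariates few with only 55 fragments. Repeat the same points and season in three years. If you can't secure audio help beforehand, choose the listening teams, with three or four mornings per fragment.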